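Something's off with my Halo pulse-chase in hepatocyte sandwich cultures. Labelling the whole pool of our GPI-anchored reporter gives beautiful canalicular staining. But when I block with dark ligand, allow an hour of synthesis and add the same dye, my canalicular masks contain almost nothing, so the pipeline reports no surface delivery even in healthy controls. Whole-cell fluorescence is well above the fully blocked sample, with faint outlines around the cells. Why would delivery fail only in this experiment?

Delivery is probably working, but you are looking before the reporter reaches the canaliculi. Hepatocytes send most GPI-anchored proteins to the basolateral membrane first, then move them to the canalicular membrane by transcytosis, which can take hours. Your faint outlines fit that first stop, which your masks exclude. Whole-pool labelling mostly shows older protein that has finished the trip.

I would block, wash, allow an hour of synthesis and label for about 15 minutes. Then wash and restore the dark ligand so that you follow one cohort. Image at 0, 1, 2, 4 and 8 hours, plus overnight, keeping your fully blocked and whole-pool controls. The outlines should fade as the canaliculi brighten. Add a basolateral mask and report both domains as fractions of whole-cell signal. Draw the masks from an independent marker, such as MRP2 or phalloidin in fixed samples, since masks based on Halo will miss canaliculi that are still empty.

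The quickest check is to label at your current time point with a cell-impermeant Halo ligand. Outlines above the blocked control mean that new reporter has reached the surface. Tight junctions restrict access to the canalicular lumen, so washing out that ligand and watching the signal move there also tests transcytosis. Allow extra time for labelling and washing through the overlay.

If the signal is mostly reticular or perinuclear instead, much of the cohort is still in the ER or Golgi, and the longer chase should resolve it. If it is weak everywhere, residual blocker may be capturing new protein, although your signal above background argues against this as the main cause. Use the lowest dose that blocks fully, wash more thoroughly and extend synthesis to two or three hours.

Should the canaliculi remain empty overnight, check in a parallel well with CDFDA that they survive your washes. Keep calcium and magnesium in the buffers, because calcium-free washes open the junctions.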